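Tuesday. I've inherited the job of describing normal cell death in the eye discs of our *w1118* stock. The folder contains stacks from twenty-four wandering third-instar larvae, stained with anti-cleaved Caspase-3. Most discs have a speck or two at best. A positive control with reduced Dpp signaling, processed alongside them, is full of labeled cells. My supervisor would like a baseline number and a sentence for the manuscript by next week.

I'm tempted to write "negligible," but what does that control establish? Only that the stain detects induced death. It could still miss normal death, and more discs would repeat the same bias.

I need anti-cleaved Dcp-1 (Cell Signaling, Asp216), starting at 1:200. Both antibodies are from rabbit, so I'll run them on separate sibling discs, with phalloidin to find the furrow. Dcp-1 may reveal dying progenitors in a band just anterior to it. The evidence is thin and labs get conflicting results, so I have to see what our stock does.

I'll outline the anterior eye field on maximum projections, since using the whole disc would dilute a band. With settings and threshold fixed, my index is positive pixels divided by total pixels in that outline. If there is signal, knocking down *reaper*, *hid* and *grim* together with *optix*-GAL4 should nearly erase it.

If both stains are close to blank, I'll write that little apoptosis was detected with either marker under our conditions. That wouldn't prove that death is absent or that my staining failed.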